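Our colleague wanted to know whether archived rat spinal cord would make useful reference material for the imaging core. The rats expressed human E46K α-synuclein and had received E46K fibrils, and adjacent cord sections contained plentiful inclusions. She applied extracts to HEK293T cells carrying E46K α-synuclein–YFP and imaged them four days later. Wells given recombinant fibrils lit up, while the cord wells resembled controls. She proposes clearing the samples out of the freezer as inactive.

She should keep the samples. Inclusions without cell signal cast doubt on the reporter first. Even a perfect sequence match can miss tissue-derived seeds, possibly because slowly growing aggregates cannot keep up with daily cell division. Her fibril wells do not settle the matter, since seeds can change their reporter preferences in an animal.

For E46K fibrils passaged in E46K mice, the reporter to use is full-length α-synuclein–YFP with both E46K and A53T, the first to fit the seed and the second to hasten aggregation. Support for this is narrow and may not extend to rat cord, so she should try the double mutant beside E46K, A53T and wild-type lines.

Each line should receive inclusion-bearing cord and cord from control-inoculated rats. At about four days, she should calculate total aggregate fluorescence per cell and select the line that most clearly lifts the positive tissue above its own control baseline. If none responds, she should blot for insoluble total α-synuclein. A positive blot would leave open the possibility that all four reporters are unsuitable.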